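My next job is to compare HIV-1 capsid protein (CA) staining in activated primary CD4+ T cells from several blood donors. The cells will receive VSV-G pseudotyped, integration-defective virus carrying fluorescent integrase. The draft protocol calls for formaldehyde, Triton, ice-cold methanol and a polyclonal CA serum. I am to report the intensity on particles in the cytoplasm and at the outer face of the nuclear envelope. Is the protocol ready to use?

CA antibodies in activated T cells make me pause, because complexes inside those nuclei stain poorly with methanol alone. The protein is there, but antibodies reach it efficiently only if the living cells also get the capsid-binding drug PF74. Someone scoring the nuclear interior with this draft could mistake hidden CA for uncoating.

My particles, though, are all in the cytoplasm or on the envelope. They stain well without PF74, and adding it leaves their signal unchanged. I would gain nothing from a drug pulse, so the draft suits the question.

I'll fix in 4% formaldehyde for 15 minutes, permeabilize in 0.5% Triton X-100 for 10 minutes and extract in ice-cold methanol for 10 minutes before staining. Then I'll segment the integrase spots in three dimensions, use a lamin stain to pick out the cytoplasmic and envelope populations, and normalize their CA intensities to virions stuck to the glass. The report will cover those two compartments. I'm going ahead with the protocol as written for every donor.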